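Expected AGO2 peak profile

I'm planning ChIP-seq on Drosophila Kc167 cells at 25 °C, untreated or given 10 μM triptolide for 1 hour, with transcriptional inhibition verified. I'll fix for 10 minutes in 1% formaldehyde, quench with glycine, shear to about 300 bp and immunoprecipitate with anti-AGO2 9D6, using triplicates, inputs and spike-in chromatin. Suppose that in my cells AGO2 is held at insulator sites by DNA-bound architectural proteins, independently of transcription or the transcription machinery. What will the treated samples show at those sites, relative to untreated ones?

I start with the AGO2 available in the cell. Triptolide blocks initiation and promotes polymerase II degradation, but losing polymerase would not release AGO2 held independently of it. AGO2 or its anchors would have to fall substantially within an hour. Existing proteins and translatable messages should largely persist that long, so depletion is unlikely, and a western blot could confirm this.

Next I follow AGO2 through fixation, shearing and precipitation. Capture through another protein is less efficient than direct crosslinking to DNA, but the same anchors are present in both conditions. AGO2 released from transcribed regions could enlarge the soluble pool, though it would matter only if it markedly increased insulator occupancy or exhausted the antibody, neither of which seems likely.

Finally, I consider the reads. Losing peaks elsewhere could give insulators a larger share of the library and mimic a gain. The spike-in corrects for this, provided it is added per cell and recovered consistently, with its own antibody if needed.

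I expect the insulator peaks to persist at the same positions and at about the same spike-in-normalised heights, giving treated-to-untreated ratios near one, even if transcription-dependent AGO2 peaks elsewhere decline.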